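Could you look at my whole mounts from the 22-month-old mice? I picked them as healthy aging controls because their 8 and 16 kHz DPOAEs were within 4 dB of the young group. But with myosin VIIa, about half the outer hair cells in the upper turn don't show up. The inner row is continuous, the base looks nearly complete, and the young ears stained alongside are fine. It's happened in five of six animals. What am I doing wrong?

You're probably doing nothing wrong, and those outer hair cells are really gone. I can't see the images, but apical outer hair cell loss is common in old mice, even in strains that hear well, such as CBA/CaJ. The continuous inner row, good young ears and same pattern in five of six animals all argue against a staining failure.

Your DPOAEs don't contradict this. Old mice can keep nearly youthful amplitudes with half or more of the outer hair cells missing, even at the places tested. For 8 and 16 kHz, those lie roughly 20% and 45% of the way from the apex. The reason is unsettled, but the survivors may suffice, or healthier basal cells may contribute, especially at high stimulus levels.

To confirm the loss, add phalloidin and DAPI to the pieces you already have, and take confocal stacks from the reticular lamina down through the Deiters' cells:

- If the gaps have no hair bundles or outer hair cell nuclei, and supporting cells have sealed them with actin-rich scars, the cells were lost in life.
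- If bundles and nuclei are present without myosin VIIa, the cells are there but poorly labeled. Remove any overlying tectorial membrane, permeabilize longer, and restain with prestin as a second marker.
- If the surface is torn and supporting cells are missing too, it's dissection damage. Decalcify a little longer and leave more lateral wall attached while trimming.

If you see scars, measure the length of each cochlea, convert position to frequency, and count present and missing cells in bins of about 200 µm from apex to base, including the 8 and 16 kHz places. Percent survival is 100 × old density / mean young density at the same place in the same strain. Should the loss extend well into those regions, check the mapping and neighboring fields, but don't discard low counts because the emissions look normal. Compare DPOAE thresholds as well as amplitudes, since quieter tones may reveal a deficit. In any remaining mice, add ABRs at 4 and 5.6 kHz, since mouse DPOAEs are weak that low, though ABR thresholds can also understate the loss.

You can still use these animals as normally aging controls, described as having maintained 8 and 16 kHz DPOAE amplitudes at the levels tested, with apical outer hair cell loss. Keep all six, and if you need an intact epithelium, compare frequency-matched regions where your counts show one.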